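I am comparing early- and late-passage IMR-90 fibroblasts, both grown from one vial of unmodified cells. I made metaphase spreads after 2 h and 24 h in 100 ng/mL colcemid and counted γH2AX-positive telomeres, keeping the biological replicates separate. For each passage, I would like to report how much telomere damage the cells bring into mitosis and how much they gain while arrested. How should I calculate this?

Subtract the mean 2 h count from the mean 24 h count within each replicate and passage. Report that difference as the damage gained during arrest, and the 2 h mean as the damage inherited from interphase. Then average across replicates and compare the passages, using the replicate as your unit of analysis.

This works because telomeres normally stay protected for about four hours of mitotic arrest, so the short treatment ends before mitotic foci begin to appear. The split can fail when shelterin has been mutated. A single TRF2 substitution can apparently shorten the delay, which puts mitotic foci into the 2 h sample. With such alleles, you would score untreated interphase nuclei for every line, and read normal nuclei with raised 2 h counts as accelerated mitotic deprotection.

Your cultures both come from unmodified cells, so that concern does not apply. Any additional 2 h foci at late passage can reasonably be called inherited, and the spreads you have are enough to finish the analysis.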